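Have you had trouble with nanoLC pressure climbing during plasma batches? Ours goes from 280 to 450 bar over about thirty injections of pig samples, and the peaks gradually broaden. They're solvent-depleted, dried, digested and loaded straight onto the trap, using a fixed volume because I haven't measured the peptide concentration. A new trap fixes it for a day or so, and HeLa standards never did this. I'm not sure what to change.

This pattern points to material from the plasma fouling the trap, and my first suspect is lipid. Solvent precipitation leaves phospholipids in the supernatant, and drying concentrates them. Particles and undigested protein come next, followed by peptide overload, which you cannot exclude without measuring the load.

I would add an offline cleanup. Acidify the digest, spin at about 16,000 g for 10 minutes and take the liquid, avoiding any pellet or surface film. Use SDB-RPS or mixed-mode cation exchange tips, which retain peptides through an organic wash that removes lipids. For SDB-RPS, load in 1% TFA, wash with 1% TFA in isopropanol and then aqueous 0.2% TFA, and elute with 80% acetonitrile containing about 1% ammonia. If you only have C18, elute with 40 to 50% acetonitrile to leave much of the lipid behind. Check recovery of your targets either way.

Dry, redissolve and spin again before filling the vials. Measure a few cleaned samples with a peptide assay and inject around 200 to 500 ng, since the protein surviving precipitation can vary considerably.

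To separate the causes, compare the pressure rise over ten injections of spun-only digest and ten of cleaned digest at the same load, each on a fresh trap. If spinning and controlling the load are enough, particles or overload were responsible. If only cleanup helps, it is probably lipid or soluble protein. A strong m/z 184 fragment late in the gradient supports phospholipids, while many missed cleavages suggest poor digestion. In that case, redissolve the dried extract thoroughly, check that the pH is near 8 and use trypsin at 1:50 overnight.

If pressure still climbs, try SP3 cleanup before digestion and add isopropanol-rich trap washes at reduced flow. Run HeLa every ten samples or so, because broad peaks that persist with a new trap mean the analytical column is fouled too.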